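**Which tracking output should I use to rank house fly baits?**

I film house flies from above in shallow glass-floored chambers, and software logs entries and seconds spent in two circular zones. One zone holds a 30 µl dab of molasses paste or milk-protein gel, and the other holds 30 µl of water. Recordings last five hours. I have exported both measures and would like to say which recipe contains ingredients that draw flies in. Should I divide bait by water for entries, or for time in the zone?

Neither ratio isolates the ingredients. Your software is comparing a zone containing a lasting, moist lump with one that may be bare glass for much of the recording. Flies can visit a food-free gel far more than water, sometimes about as much as real bait, so even a useless recipe could score well. You need new recordings with a blank that persists.

1. Dissolve agar in water by heating, and add no sugar, dye or preservative. Dispense 30 µl portions while warm and let them set.
2. Film some in an empty chamber to confirm that they stay raised and resemble your baits in size for five hours. Try 1–2% first, although that range is not validated.
3. Record each bait opposite agar, agar opposite water, and molasses opposite milk protein. Randomise the zones and put drinking water outside both.
4. Note when each spot dries, but leave its zone active, since flies feed on residue. Check some footage to see that time in the zone reflects contact.
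5. Compare entries with a paired test, counting each chamber of fresh flies as one replicate. Model contact time separately as a measure of staying, and give bait-to-agar ratios with confidence intervals.
6. Repeat the analysis on the frames before drying. Trimming your existing videos is no substitute for the new blank, because gel may outdraw water even while both are wet.

Keep each pairing separate. Traffic at agar depends heavily on what lies opposite, so you cannot pool the blanks or multiply ratios together.

If agar beats water and a recipe fails to beat agar, you have not shown that it attracts more than a non-nutritive lump, although it might still stimulate feeding. The evidence for this effect is narrow and comes from laboratory fruit flies. Your agar-versus-water chambers will show how large it is in house flies.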